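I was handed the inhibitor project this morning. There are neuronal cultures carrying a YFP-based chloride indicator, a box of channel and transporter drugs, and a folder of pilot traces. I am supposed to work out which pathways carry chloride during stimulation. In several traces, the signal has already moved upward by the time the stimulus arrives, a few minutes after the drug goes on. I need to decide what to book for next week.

My first instinct is to blame acid, since it quenches YFP and closing a channel ought to keep chloride out. But that assumes the voltage stays put. If the drug depolarizes the cells, the remaining routes can admit more. Just 10 mV raises the passive equilibrium level by around half.

So I need two bookings above all. On the microscope, I'll give each drug alone, with tetrodotoxin and matched vehicle, then repeat with bath chloride cut to about 8 mM using gluconate. Losing the rise would favour real entry, while keeping it would suggest pH or optics. I'll include a pH dye because the substitution can disturb pH too.

On the patch rig, I need current clamp with drug, agonist and both. Gramicidin recordings will tell me whether voltage actually sits above chloride reversal. In young cultures it might not.

I'll score resting shift, peak from the settled baseline, and recovery separately for several drugs. The voltage explanation isn't firmly established, so I should also see whether clamping prevents the rise.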